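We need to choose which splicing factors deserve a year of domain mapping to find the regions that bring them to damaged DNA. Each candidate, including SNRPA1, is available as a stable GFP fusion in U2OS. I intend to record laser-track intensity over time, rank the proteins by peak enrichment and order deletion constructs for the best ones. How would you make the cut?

Each curve comes from tagged molecules redistributing under the particular conditions in that dish, so a low peak can conceal an ability to accumulate. Stable SNRPA1-GFP barely marks tracks in untreated U2OS, yet does so after transcription or splicing inhibition. Your ranking would discard it.

Run each apparent nonresponder with vehicle, 50 μM DRB and 100 nM spliceostatin A, pretreating for an hour and holding the laser constant. Include GFP alone. If all stay flat, try transient expression at two to four times the stable level. Keep candidates that respond, and map their domains under the condition that revealed them.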